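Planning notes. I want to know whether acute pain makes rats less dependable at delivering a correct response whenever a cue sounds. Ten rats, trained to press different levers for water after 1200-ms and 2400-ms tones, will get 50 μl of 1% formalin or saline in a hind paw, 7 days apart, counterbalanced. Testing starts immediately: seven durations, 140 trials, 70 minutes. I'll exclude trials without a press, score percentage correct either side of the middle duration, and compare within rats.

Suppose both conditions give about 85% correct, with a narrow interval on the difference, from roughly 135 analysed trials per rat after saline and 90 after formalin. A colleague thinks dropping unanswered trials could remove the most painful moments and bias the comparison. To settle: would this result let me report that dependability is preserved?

The step that could give you a wrong answer, despite sound counterbalancing and a narrow interval, is the exclusion of unanswered trials. You want to know whether a cue reliably produces a correct response, but your score asks whether a press is correct once the rat makes one. A cue followed by no press is a failure of exactly the dependability you are studying.

Your colleague may well be right that omissions cluster in the most painful periods, which would make the answered trials unrepresentative. However, the problem remains even if they are scattered at random. It would be minor only if omissions were rare or similar between conditions, and here they rise from about 5 to 50 of 140 trials, or from 4% to 36%.

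Counting them as failures gives roughly 0.85 × 135/140, or 82%, after saline, against 0.85 × 90/140, or 55%, after formalin. These figures are approximate because the middle duration has no correct answer and should be removed consistently from numerator and denominator. I am also assuming that a tone sounded on every trial; any trials never initiated should be reported separately.

You could not report that dependability is preserved. This result would show it falling by about 27 percentage points, through missed responses. Make correct responses per scorable cue presented your primary within-rat outcome, and report omissions and accuracy on answered trials alongside it. You can say that accuracy was similar when rats responded, although the omissions alone cannot distinguish distraction, paw licking and reduced motivation for water.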